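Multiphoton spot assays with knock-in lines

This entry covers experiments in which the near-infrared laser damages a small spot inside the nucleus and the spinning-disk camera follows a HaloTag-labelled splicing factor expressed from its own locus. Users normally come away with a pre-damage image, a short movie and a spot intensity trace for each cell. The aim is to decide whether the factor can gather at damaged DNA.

1. Treat flat traces as inconclusive, because protein occupied in splicing cannot relocate quickly.
2. Add cells expressing severalfold more, recording pre-damage brightness, because a surplus can reveal recruitment.
3. Pretreat knock-in cells for one hour with vehicle, 50 μM DRB or 100 nM spliceostatin A, because halting transcription or splicing can free protein.
4. If all three interventions reveal spots, check for faster photobleaching recovery in drug-treated, undamaged nuclei, because evidence for this explanation is thin.
5. Report each condition, because induced recruitment does not establish normal accumulation.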